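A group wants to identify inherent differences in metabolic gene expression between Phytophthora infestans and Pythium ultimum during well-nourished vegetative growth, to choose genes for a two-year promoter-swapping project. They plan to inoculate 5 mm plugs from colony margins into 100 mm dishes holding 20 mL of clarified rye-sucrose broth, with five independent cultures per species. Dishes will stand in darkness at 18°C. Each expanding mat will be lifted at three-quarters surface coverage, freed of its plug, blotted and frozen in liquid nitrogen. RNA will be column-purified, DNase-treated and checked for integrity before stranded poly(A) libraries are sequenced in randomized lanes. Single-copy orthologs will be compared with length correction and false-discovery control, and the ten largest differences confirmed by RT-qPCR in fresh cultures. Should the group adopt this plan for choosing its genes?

Equal surface coverage makes these cultures look comparable, but the hyphae will have reached that point by different routes. Pythium ultimum spreads quickly and might get there in roughly two or three days, whereas Phytophthora infestans might need roughly a week or more. Each sits throughout in the same unstirred 20 mL, consuming sugars and amino acids, releasing waste and shifting the pH. The mats may also differ considerably in mass per unit area, so coverage says little about what food remains.

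That matters because metabolic genes respond within minutes to hours to the surrounding medium. Sucrose may remain plentiful while preferred nitrogen sources or phosphate run low, particularly beneath the older center of the mat. A colony can keep expanding at its edge while much of its interior has switched to scavenging. I cannot tell which species would be more depleted, since one grows faster and the other feeds longer. Either way, nutrient-responsive transporters and catabolic enzymes could dominate the largest differences and be mistaken for inherent ones.

Other concerns are less persuasive. Removing the plug limits the contribution of old inoculum, and prompt blotting and freezing leave little time for a handling response. Both species grow at 18°C, and single-copy orthologs with length correction make a reasonable comparison. The RT-qPCR offers no protection against depletion, however, because fresh cultures grown the same way would reproduce the same nutritional difference.

I would not adopt the plan unchanged, as I see a substantial risk of choosing genes that reflect different spent media, although I am unsure how many would be affected. First, run a short time course for each species, measuring sugars, free amino nitrogen, phosphate and pH, and harvest for sequencing while both broths remain close to fresh. Second, perform the RT-qPCR confirmation on young mats whose medium is regularly renewed, and commit to promoter swaps only for differences that persist.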